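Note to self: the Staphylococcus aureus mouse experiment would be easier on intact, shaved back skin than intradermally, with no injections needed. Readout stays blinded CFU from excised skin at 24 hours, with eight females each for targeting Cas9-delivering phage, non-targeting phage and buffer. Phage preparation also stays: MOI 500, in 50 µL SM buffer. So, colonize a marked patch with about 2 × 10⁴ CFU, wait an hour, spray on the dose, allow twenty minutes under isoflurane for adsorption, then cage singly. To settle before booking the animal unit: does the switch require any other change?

An MOI of 500 on 2 × 10⁴ CFU means 10⁷ phage, or 2 × 10⁸ per mL in the spray. With a typical adsorption constant near 10⁻⁹ mL per minute, each bacterium would receive about four hits in twenty minutes. Phage are in large excess, and delivery is plausible provided the liquid lasts.

The liquid, however, is scarce. Spread over a few square centimeters, 50 µL forms a layer only 0.1 to 0.2 mm deep, and as fine droplets on warm skin it can evaporate within minutes to a few tens of minutes. The bacteria will already have been drying for an hour. Adsorption is also only the first step, because the cell must then transcribe and translate the delivered genes, assemble Cas9 with its guide and suffer chromosome cleavage. That probably takes from tens of minutes to hours in hydrated, active cells, and longer in stressed ones. The dermis supplies water throughout, whereas intact stratum corneum supplies very little. Since S. aureus tolerates drying well, there is a substantial risk that it will survive with little Cas9 expression, making an effective construct look inactive. More phage would not correct this, and more buffer would mostly run off.

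The other concerns are smaller. Anesthesia prevents grooming during adsorption, and single housing prevents transfer between mice. Even a tenfold natural decline would leave about 2,000 CFU in the excised patch, enough to measure a substantial reduction. Eight animals per group with blinded counts are reasonable for an effect of a log or so, and the non-targeting arm accounts for killing unrelated to the guide.

The switch does call for one further change, which is a vehicle that keeps the patch moist for hours. Mix the same phage dose in SM buffer into a bland, preservative-free hydrogel and spread it over the marked patch instead of spraying, using the identical gel in all three groups. With that substitution, the animal unit can be booked.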